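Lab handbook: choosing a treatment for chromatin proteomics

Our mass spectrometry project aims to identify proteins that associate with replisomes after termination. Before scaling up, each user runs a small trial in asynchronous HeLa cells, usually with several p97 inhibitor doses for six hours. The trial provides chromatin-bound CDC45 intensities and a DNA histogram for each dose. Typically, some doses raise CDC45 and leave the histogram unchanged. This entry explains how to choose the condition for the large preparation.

These data arise from two processes. CDC45 stays on chromatin from origin firing until unloading, so stalled and terminated replisomes both contribute. Meanwhile, the histogram reflects the relative time spent in each phase. Prolonged p97 inhibition appears to slow every phase together, so a normal histogram can conceal an arrest, and your preparation could be full of stalled forks.

1. Label trial dishes with 10 µM EdU for 30 minutes before dosing, and harvest one immediately. This marks a cohort with a known starting point, which an endpoint label cannot provide.
2. Wash, then add each dose or vehicle. Washing keeps later S-phase entrants out of the cohort.
3. Collect at three hours, six hours, and when a pilot shows that vehicle cells finish replication. The last sample reveals how persistent any delay is.
4. Stain for EdU, DNA and phospho-histone H3 to identify the cohort, its progress and mitotic cells.
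5. Calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak) for undivided labelled cells. Its rise from about 0.5 towards 1 is the deciding measurement, so verify that it rises in vehicle and compare each dose. Also count labelled cells reaching 4N or returning to G1, since divided cells leave this average.
6. Compare mitotic fractions, and give separate dishes a final EdU pulse to assess synthesis. Expect the inhibitor to lower both.
7. Inspect any G2 gates, because the drug dims CENPF and yields smaller G2 nuclei.
8. Scale up only a condition with excess G2 CDC45, normal progression and normal synthesis. Sorting a lagging culture by DNA content will not reliably remove stalled forks.
9. If every effective dose lags, try depleting LRR1 or UBXN7, which can retain replisomes without reducing synthesis. Repeat these checks on the depleted cells, because responses may differ between lines.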